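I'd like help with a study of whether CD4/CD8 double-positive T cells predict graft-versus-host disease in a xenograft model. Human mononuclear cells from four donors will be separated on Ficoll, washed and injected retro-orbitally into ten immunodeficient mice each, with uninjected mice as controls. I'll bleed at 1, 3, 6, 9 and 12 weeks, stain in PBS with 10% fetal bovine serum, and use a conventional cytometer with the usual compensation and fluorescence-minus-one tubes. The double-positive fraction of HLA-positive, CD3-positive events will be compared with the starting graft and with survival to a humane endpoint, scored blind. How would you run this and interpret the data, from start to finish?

Let's start with what a double-positive event could be. A CD4 cell crossing the laser with a CD8 cell would qualify, and activated cells are stickier. However, most pairs fail area-versus-height and width gates, and at modest event rates the remainder should be roughly a few tenths of a percent or less. That matters near the graft's baseline, but is unlikely to explain a rise to several percent. Rerunning a diluted, EDTA-treated aliquot checks this cheaply.

Next comes timing. Sick mice leave the study, so late bleeds describe survivors, and only measurements preceding disease count as prediction.

So we run it as planned. We phenotype each graft, inject equal T cell doses, and track weight and clinical scores. At each bleed we lyse red cells, block Fc receptors and gate live, single, HLA-positive, CD3-positive cells. Uninjected mice define background, and fluorescence-minus-one tubes set the quadrants. We record counts too, since week one may be sparse. We then relate the week-three fraction to subsequent survival in still-healthy mice, using a Cox model stratified by donor and adjusted for human T cell burden. A rise above the graft that precedes earlier endpoints supports a real predictive population, though it doesn't establish causation.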